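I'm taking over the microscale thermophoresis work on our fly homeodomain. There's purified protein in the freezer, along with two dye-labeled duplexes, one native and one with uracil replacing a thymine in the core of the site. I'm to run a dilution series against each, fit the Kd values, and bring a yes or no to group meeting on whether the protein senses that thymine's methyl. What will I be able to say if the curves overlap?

Overlapping curves would let me say that net affinity is about the same, which falls short of a no. I'm thinking of phage 933W repressor in vitro. With uracil at one particular position it binds nearly as well as ever, yet the footprint is drastically different. Give it cytosine there, and adding the methyl improves binding around fivefold or more. I can't assume a homeodomain does likewise, but a Kd from thermophoresis would be just as blind to it.

So I need two more labeled duplexes, carrying C:G and 5-methyl-C:G at that spot. I'll run them side by side from one protein dilution series. A clearly lower Kd with the methyl would expose sensitivity that the first pair missed. I wouldn't claim that a side chain touches it, given that methyls also alter stacking and helix shape.

Could I economize by comparing C:G with the native duplex? No, too many groups change at once.

If the curves overlap, I'll tell the group that recognition is still undecided and order both cytosine duplexes that day.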